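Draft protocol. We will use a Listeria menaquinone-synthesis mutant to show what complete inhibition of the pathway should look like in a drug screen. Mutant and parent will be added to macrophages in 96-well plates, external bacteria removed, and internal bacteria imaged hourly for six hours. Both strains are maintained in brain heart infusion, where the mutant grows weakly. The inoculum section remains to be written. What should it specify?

Comments. The assay is tightly specified, but the period before it is open. Organisms bring the effects of earlier feeding into a test, and a short test may end before those fade. Predatory bugs, for instance, largely pass up poor prey for two days after rich meals, probably because they have reserves.

Broth would be the rich meal here, and membrane menaquinone the likely reserve. Your benchmark for full inhibition could then look just like the parent, suggesting that the screen has nothing to detect.

Weak growth in broth does not establish depletion. These mutants can still multiply normally in macrophages for several hours, probably on retained cofactor that washing cannot remove. Please add these steps.

1. Titrate menaquinone in defined medium, starting around 25 ng/ml, to limit the mutant's yield without reducing viability.
2. Grow both strains overnight at that level and at an ample one.
3. Assay all four cultures with and without menaquinone added back. Titrate this dose separately, as it may be much higher.
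4. Calculate doublings from the first count after entry.
5. Adopt the depleted mutant as the benchmark only if it shows a defect that add-back reverses, and pre-grow the screened parent with each compound in the same limiting medium, since its own menaquinone could otherwise mask even complete inhibition.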